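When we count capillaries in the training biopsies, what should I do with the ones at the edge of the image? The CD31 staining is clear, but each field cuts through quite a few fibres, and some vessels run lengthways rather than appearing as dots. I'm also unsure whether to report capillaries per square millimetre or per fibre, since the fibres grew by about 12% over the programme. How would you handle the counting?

I'd report capillary-to-fibre ratio as the main result, with capillaries per square millimetre and fibre area alongside. A 12% increase in fibre area lowers density by about 11% even if no vessels are lost, so density alone could hide real capillary growth. The ratio tells you whether capillaries were added, while density describes how well the tissue is supplied.

For the edges, draw a counting frame inside each image, leaving a margin wide enough to see the border fibres whole. Count everything inside or touching the top and right lines, and exclude anything touching the bottom or left lines. Apply this to both capillaries and fibres. Counting every visible vessel but only complete fibres would inflate the ratio, more so as the fibres grow. If your fields are too small for a margin, take a tile scan.

Count a lengthways vessel once if it is one continuous profile, and leave out arterioles and venules, using a minor diameter above about 10 µm as the cutoff. Some people instead score one capillary at each fibre junction the vessel passes, which is fine if you need to match their data, but keep to one rule. If many vessels are streaks and the fibres look elongated, the section is oblique, so choose another region or reorient the block and recut.

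Aim for at least 50 fibres per biopsy, preferably 100 or more, across several systematically spaced fields free of folds and large connective tissue bands. Count blind to time point, recount about 10% to check repeatability, and analyse one value per participant per time point. A laminin co-stain makes the boundaries much easier to judge.

If you want results by fibre type, use only complete fibres and record the capillary contacts around each, aiming for at least 25 fibres per type. Weighting each capillary by the number of fibres sharing it, then dividing the total by fibre perimeter, gives the capillary-to-fibre perimeter exchange index, which better reflects oxygen exchange.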